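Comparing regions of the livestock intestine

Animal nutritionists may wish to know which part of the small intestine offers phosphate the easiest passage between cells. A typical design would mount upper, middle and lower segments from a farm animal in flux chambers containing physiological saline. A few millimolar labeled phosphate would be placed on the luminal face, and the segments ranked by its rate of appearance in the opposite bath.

Pair every preparation with an adjacent piece in which both the phosphate gradient and the label are reversed, and hold both at 0 mV. With no electrical driving force, diffusion gives equal fluxes down equal gradients. A measurement in only one direction cannot show whether that condition is met.

The precaution comes from adult male mouse jejunum at pH 6 with sodium and glucose. There the two fluxes are comparable at 70 mM, but absorption is the greater at 2 mM, probably because a carrier contributes. In livestock, look for such an excess in each segment, since an excess that varied along the gut would distort the ranking.

Calculate each flux, J, as the steady rate of phosphate appearance per unit area. Where the pair agrees, transport is mostly passive and permeability is J/C, with C the donor concentration. Where absorption is greater, repeat with sodium omitted or NaPi-IIb inhibited. If the directions then converge, use the blocked or reverse flux as J.

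Rank only the segments that pass one of these checks, and list the others under total permeability.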